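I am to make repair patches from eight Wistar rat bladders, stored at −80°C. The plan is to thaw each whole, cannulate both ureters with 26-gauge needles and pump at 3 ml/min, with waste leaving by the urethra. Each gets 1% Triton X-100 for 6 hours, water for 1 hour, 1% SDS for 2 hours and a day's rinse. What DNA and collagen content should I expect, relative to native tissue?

Before guessing, I should trace the fluid. A pump will be driving it into a soft chamber whose only exit is narrow. Such a chamber swells until the pressure forces liquid out as fast as it arrives. That probably harms a wash twice over: the wall spends hours under strain, and whatever comes out of it lingers nearby, free to settle back.

My chamber is the bladder, my bottleneck is the urethra, and the lingering material is DNA. I might have hoped that stretching would help detergent in, but rat bladders run full come out both dirtier and more damaged, even if the reason is unproven. I should expect a thin wall, about half the collagen, a quarter of the glycosaminoglycans, and two to three times the DNA that free drainage would leave. I could easily blame that DNA on too little SDS, and strip more matrix by extending it.

Patches don't need a closed organ, so I'll cut off each apex before connecting the ureters, and let fluid cross the lumen and fall straight out. The flow and schedule can stay. If a bladder swells or holds a pool, I'll clear or widen the cut. Run that way, they should keep nearly all their collagen and glycosaminoglycans while losing roughly nine tenths of their DNA.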